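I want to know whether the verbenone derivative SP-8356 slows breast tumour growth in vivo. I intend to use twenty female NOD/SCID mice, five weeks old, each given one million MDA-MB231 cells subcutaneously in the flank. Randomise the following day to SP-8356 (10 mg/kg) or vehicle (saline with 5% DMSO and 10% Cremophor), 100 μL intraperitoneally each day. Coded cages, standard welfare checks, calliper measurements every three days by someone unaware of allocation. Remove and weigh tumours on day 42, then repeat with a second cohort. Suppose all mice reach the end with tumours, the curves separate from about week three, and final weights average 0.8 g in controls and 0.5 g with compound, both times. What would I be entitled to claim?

My first thought is what separates these groups besides an action on the tumour. Six weeks of intraperitoneal DMSO and Cremophor could irritate the peritoneum or make the mice unwell. However, both groups get the same injections, provided the compound is made up in that vehicle, so this burden should largely cancel. The compound's own toxicity wouldn't cancel, since mice that eat less can grow smaller tumours. To explain a reduction of nearly 40%, though, I'd expect it to need substantial, sustained undernutrition or illness, which welfare checks should notice. With every mouse finishing in both cohorts, I think that unlikely, and I'd report body weights to support the point.

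I also wonder about timing, because treated cells meet the compound while they are still establishing themselves. An early loss of roughly 40% of the effective inoculum could, under simple exponential growth, produce the same final ratio. Tumours in every mouse rule out failed takes as the explanation, but separation at week three doesn't date the effect, since small tumours are hard to measure. I'd look at whether the curves keep diverging on a logarithmic scale or merely run parallel. Either would be a real reduction in tumour development, so this affects how I describe the benefit without removing it. Randomisation, blinded measurements and agreement with excised weights give me good reason to trust the difference itself.

Assuming the spread between animals supports it, I'd be entitled to claim that SP-8356, given intraperitoneally at 10 mg/kg daily from the day after implantation, reproducibly slowed the growth of subcutaneous MDA-MB231 xenografts in NOD/SCID mice, lowering day 42 tumour weight by about 38% relative to vehicle. I'd keep the treatment schedule in that statement. To extend it to established tumours, I'd start dosing at roughly 100 cubic millimetres, and I'd need separate evidence for mechanism, metastasis or other breast cancers.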